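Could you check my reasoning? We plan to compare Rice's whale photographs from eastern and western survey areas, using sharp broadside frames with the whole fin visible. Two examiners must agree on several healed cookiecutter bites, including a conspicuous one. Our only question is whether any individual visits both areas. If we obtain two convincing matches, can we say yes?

Your entry rule will exclude some material unexamined, and standards made for typical cases tend to lose real but unusual ones. Electrophysiologists face this when criteria for large currents would probably reject valid recordings from tiny cells. In your case, sunken scars can be clearer in oblique frames, probably through shading, so broadside selection may cost you matches.

That would mislead you if your conclusion depended on how many whales travel, or on finding none. But you ask only whether any does, and you are supposing a positive result. Restoring discarded frames could add travellers, while the two already confirmed would still have visited both places. With that result, your usual selection is sufficient, and you can report that movement between the areas occurs.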